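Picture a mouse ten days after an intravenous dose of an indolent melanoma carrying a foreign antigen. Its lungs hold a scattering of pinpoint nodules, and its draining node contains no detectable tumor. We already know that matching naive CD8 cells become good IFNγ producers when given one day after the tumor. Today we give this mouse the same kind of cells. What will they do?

Most likely they will notice the antigen and divide, yet few will make IFNγ. Those specks supply enough antigen, and differentiation falls short although they are neither advancing nor invading. Our earlier success misleads us because it probably depended on freshly injected, dying cells.

So treat that result as your positive control, and judge the tumor once it has settled in. Stain for CD69 a day after transfer, test IFNγ in companion mice at five days, and verify that their nodes stayed clear. Laboratories have reached differing answers here, so make both measurements in your own system.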